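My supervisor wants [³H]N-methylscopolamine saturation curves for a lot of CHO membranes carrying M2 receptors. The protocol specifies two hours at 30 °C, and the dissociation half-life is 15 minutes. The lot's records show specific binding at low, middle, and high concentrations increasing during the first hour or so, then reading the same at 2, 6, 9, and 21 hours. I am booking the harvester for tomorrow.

Counts accumulate as ligand occupies receptors, and they can later fall if sites slowly weaken. That seems to happen with digitonin-solubilized M2 from Sf9 cells, where an early crest gives way to a lower plateau and assays need about 15 hours despite simple dissociation kinetics.

My membranes show no such descent. Their binding rises and stays put through 21 hours at every concentration, so the usual rule holds. Five half-lives comes to 75 minutes, which the protocol comfortably exceeds. I'll harvest at two hours and fit Kd and Bmax normally.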